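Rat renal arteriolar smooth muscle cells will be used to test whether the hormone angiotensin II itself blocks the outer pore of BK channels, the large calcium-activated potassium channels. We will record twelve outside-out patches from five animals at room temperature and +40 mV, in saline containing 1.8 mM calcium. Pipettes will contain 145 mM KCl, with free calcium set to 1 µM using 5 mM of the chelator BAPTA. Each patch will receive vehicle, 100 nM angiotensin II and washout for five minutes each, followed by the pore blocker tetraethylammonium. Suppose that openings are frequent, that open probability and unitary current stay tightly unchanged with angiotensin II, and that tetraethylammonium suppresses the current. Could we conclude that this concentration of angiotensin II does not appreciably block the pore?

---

A blocker in the outer pore has to show itself in one of two ways. If it stays bound long enough to resolve, it introduces closures and lowers the measured open probability. If it binds and leaves faster than the recording can follow, it lowers the apparent unitary current. We measure both, and frequent openings give us room to see a fall. Five minutes should also suffice, since even a modest association rate of a million per molar per second gives binding about every ten seconds at 100 nM.

Angiotensin II also activates AT1 receptors, which can remain in an excised patch with their G proteins. That would complicate a positive result, because inhibition could be indirect. To spoil a negative result, though, signalling would have to enhance activity by just enough to cancel block across twelve patches. With the cytosol gone and calcium clamped, such a coincidence is implausible.

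Could calcium entering from the 1.8 mM bath activate the channels and conceal an effect? At +40 mV entry is reduced, and 5 mM BAPTA captures calcium within tens of nanometres. Any direct influence of BAPTA would be constant through vehicle, peptide and washout. Besides, a plugged channel cannot conduct, however strongly calcium favours opening.

The positive voltage could repel a cationic blocker approaching from outside, but angiotensin II is nearly neutral at physiological pH. Even if its arginine entered a fifth of the membrane field, 40 mV would weaken binding only about 1.4-fold relative to zero, too little to hide substantial block. Suppression by tetraethylammonium, itself a cation, confirms that the outer mouth is accessible and that applied solutions reach it.

Yes, we could conclude with good confidence that 100 nM angiotensin II does not appreciably block the BK outer pore under these recording conditions. Tightly unchanged open probability and unitary current are the right evidence for that statement, and the experiment can go ahead as planned.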